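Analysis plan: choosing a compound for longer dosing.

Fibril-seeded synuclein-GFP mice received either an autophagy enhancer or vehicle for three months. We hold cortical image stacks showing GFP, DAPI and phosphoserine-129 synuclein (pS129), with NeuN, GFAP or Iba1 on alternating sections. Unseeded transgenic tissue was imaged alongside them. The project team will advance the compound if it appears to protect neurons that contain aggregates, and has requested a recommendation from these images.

These images arise as tagged synuclein condenses into inclusions, a few of which lack pS129, often in dying cells. Demanding both labels could therefore make lost staining resemble protection. We will identify inclusions from compact, intense GFP, thresholded against unseeded tissue, and only afterwards record pS129 and pyknosis. Each animal's endpoint will be pyknotic hosts divided by all hosts, reported separately for neurons, astrocytes, microglia and unlabeled cells. Because astrocytes survive inclusions much longer and can predominate by three months, a lower pooled fraction alone will not justify advancing the compound.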